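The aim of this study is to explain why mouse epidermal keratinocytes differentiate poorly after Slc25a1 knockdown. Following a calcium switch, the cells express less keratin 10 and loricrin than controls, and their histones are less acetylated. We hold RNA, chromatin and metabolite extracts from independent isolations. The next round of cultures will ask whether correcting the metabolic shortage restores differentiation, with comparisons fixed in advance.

Our main test will replace citrate. If the keratinocytes lack a plasma membrane citrate transporter, we will introduce SLC13A5, then contrast supplemented and unsupplemented cultures. The contrast will be interpreted only if cellular citrate increases. Knockdown-resistant carrier and an equally expressed transport-dead version will provide the genetic check.

Endpoints will be keratin 10, loricrin and H3K27 acetylation at their genes. Bulk acetyl-CoA will not count as evidence of rescue, because abundance and fate can move in opposite directions. When airway basal cells cannot export enough citrate, ACSS2 lifts acetyl-CoA but, combined with acetate, suppresses ciliated differentiation further. Citrate with a transporter partly repairs that defect.

Whether skin behaves likewise is uncertain, and some cell types can acetylate histones adequately from acetate. A secondary analysis will therefore cover all eight combinations of knockdown, ACSS2 overexpression and added acetate, after we assay the acetate in the base medium. Effects will be estimated in both directions. A decline in control cells will indicate harm from the bypass itself, and absent rescue will leave the acetyl-CoA hypothesis open.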